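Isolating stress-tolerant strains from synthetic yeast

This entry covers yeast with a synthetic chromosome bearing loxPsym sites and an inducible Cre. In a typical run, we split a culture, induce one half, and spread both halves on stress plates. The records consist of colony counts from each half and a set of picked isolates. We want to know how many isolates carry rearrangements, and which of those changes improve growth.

Select for Cre activity and tolerance together, then genotype. An empty uninduced plate shows only that growth depended on induction. Recombination kills or slows many cells, favoring those that escape it, so stress alone may yield mostly unrearranged colonies. That expectation rests on one strain and one stress, and step 4 checks it for yours.

1. **Install a heritable reporter.** Place URA3 and LEU2 convergently, without start codons, between oppositely oriented wild-type loxP sites, downstream of one promoter and start codon. Inversion converts Ura+ cells to Leu+. These sites do not recombine with loxPsym.

2. **Choose the induction length.** Follow switching and viability over time, because longer exposure costs cells. Rough guides for nonsynthetic yeast are 1% switching uninduced, 15% at four hours and 30% at 24 hours.

3. **Apply both selections on one plate.** Omit leucine and use just enough stress to prevent parental colonies. This is the main source of enrichment, because it excludes cells in which Cre never acted. Expect few survivors.

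4. **Genotype random isolates.** A switched reporter does not guarantee a changed chromosome. Use PCR primers flanking loxPsym sites, since inversions can predominate. Sequence some PCR negatives and examine split reads and coverage. The rearranged fraction is p + (1 − p)q, where p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives. Report counts and uncertainty. This also works on colonies picked without a reporter. Label untested isolates as candidates.

5. **Establish cause.** A rearrangement may be incidental, so backcross to wild type and use PCR tags distinguishing synthetic from native DNA to find regions that segregate with tolerance. Seek junctions shared by independent isolates, and recreate the change in the parent. Measure expression near junctions, because an inversion can suppress an intact gene by detaching its 3′ untranslated region.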